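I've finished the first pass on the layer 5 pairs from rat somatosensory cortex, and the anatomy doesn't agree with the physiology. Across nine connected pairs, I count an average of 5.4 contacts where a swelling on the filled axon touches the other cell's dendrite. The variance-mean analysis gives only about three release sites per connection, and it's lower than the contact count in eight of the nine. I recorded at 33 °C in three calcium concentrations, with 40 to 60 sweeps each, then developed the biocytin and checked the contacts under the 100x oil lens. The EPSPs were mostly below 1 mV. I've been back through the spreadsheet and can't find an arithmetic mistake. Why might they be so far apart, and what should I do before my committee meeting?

Most likely both numbers are biased, in opposite directions. Light microscopy tends to overcount synapses, while variance-mean analysis often undercounts sites. Your 5.4 contacts is typical of layer 5 pairs, so I'd examine the physiological estimate first.

1. N may be poorly constrained. With 50 sweeps, each variance has a standard error of about 20%, and three points barely define a parabola unless release probability gets well above 0.5. Check whether variance actually falls in high calcium, and bootstrap the sweeps for an interval on each N.
2. The simple model may be biasing N downward. Sites with low release probability, or distal sites with attenuated EPSPs, contribute little, and unequal sites look like fewer sites. Subtract baseline variance, check for drift, and refit with a quantal coefficient of variation of 0.3 to 0.5. See whether pairs with more distal contacts have larger gaps.
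3. Some contacts may not be synapses. Even at 100x, you can't resolve a small gap, especially in depth, and the bouton may contact an unlabelled neighbour. Have a colleague rescore them blind as certain or doubtful. Only serial EM will settle it.
4. High-calcium responses may be compressed by receptor saturation or local loss of driving force, bending the parabola early. Test this in new pairs with a low-affinity antagonist such as 1 to 2 mM gamma-DGG, choosing larger connections.

Before the meeting, do the bootstrap, refit and blind recount, which should take a few days. Plot N against contacts for each pair, with intervals and the identity line. Eight of nine in one direction suggests a systematic effect, but doesn't establish silent synapses. Present the measures as putative contacts and effective release sites.

Then propose a few pairs with five calcium levels, 100 or more sweeps each where stability allows, and a return to the starting concentration to check rundown. Fix those with glutaraldehyde and skip the Triton, so you can take the same contacts to EM.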